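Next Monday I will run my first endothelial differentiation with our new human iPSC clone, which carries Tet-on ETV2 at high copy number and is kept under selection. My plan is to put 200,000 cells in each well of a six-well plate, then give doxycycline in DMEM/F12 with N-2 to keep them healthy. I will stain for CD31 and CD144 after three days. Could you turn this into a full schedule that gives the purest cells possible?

Make two changes before Monday: drop the N-2 and plate at least five times as many cells. N-2 supplies insulin, and adding insulin during ETV2 induction lowers the endothelial fraction. Simply withdrawing pluripotency factors does not guarantee good conversion. ITS, standard B-27 and Essential 6 also bring insulin, and you should make sure your DMEM/F12 bottle does not say "Advanced". Media built on that version can leave endothelial cells in the minority.

On Monday, seed single cells onto Matrigel in mTeSR with ROCK inhibitor. Each well is about 9.6 cm², so try 0.96, 1.92 and 2.88 million cells to span 100,000–300,000 cells/cm². Prepare one extra well at the middle density.

On Tuesday, confirm that the wells are close to confluent, then change to unsupplemented DMEM/F12 with 1 µg/mL doxycycline. Give the extra well your N-2 recipe. Not every lab sees the same medium effect and the evidence is limited, so this well tests the advice on your clone.

Through Wednesday and Thursday, keep those conditions. Some cells will die. The heavy seeding allows for that, and you can regain numbers once conversion is complete.

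On Friday, look for uniform cobblestones, since colony-like mounds indicate unfinished conversion. Harvest, count and run your stain, hoping for around 95% double-positive cells. Pick the density that best combines purity with output per cell plated. If all wells disappoint, recheck the formulation and Tuesday's coverage before blaming the transgene. Move the remaining cells onto collagen IV at about 30,000 cells/cm², using human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. You no longer need to avoid insulin.

By Sunday, you should have roughly four times your starting number, almost all endothelial. During the following week, assess function through cord formation, acetylated LDL uptake and ICAM1 upregulation with TNF-α.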